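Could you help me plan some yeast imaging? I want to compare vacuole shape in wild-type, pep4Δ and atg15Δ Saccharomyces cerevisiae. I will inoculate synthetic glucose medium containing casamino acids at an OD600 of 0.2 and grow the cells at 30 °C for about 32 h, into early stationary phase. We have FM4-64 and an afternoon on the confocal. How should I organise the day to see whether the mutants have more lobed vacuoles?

Allow a 3 h chase, and confirm that each strain has labelled properly before you score shape. FM4-64 is reported to reach the vacuole considerably later in early stationary phase than in log phase, where 0.5 h serves. Under your conditions, in one background at least, both mutants trail wild type, and many cells still carry plasma membrane and punctate signal at 3 h. You could mistake those puncta for small lobes.

1. Choose the medium. Consider using each culture's own cell-free spent medium for the stain, wash and chase, to avoid refeeding. Fresh medium has been reported to inhibit one protein's movement from the vacuolar membrane into the lumen. You will need a pilot to confirm the timing in spent medium.

2. Pulse with 2 µM FM4-64 for 5 min, wash, and chase for 3 h. This is a serviceable starting recipe, although a better one may exist.

3. Examine each mutant alongside wild type of the same age. Count cells with a clean vacuolar rim and cells with surface or punctate dye. This is the step to protect if time is short. If nearly all are clean, keep 3 h.

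4. If many are not, try 5 h and count again. The extra time may not help, because nobody knows whether lagging cells are slow, stalled or dying. Adopt it only if the counts improve.

5. If chase lengths differ, stagger the pulses. To image everything at 35 h, for example, pulse at 30 h for a 5 h chase and at 32 h for a 3 h chase.

6. If labelling is still incomplete, test viability and report the incompletely labelled fraction.

Run the pilot before your confocal afternoon. Then score lobes by FM4-64 if all three strains pass, and use a validated independent membrane marker for the comparison if they do not.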